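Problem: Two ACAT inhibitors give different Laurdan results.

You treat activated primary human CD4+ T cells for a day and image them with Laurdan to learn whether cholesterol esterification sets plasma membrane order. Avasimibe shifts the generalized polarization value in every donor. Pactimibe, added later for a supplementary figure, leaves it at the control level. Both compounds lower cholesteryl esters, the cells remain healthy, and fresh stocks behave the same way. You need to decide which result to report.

Likely cause: It is tempting to dismiss pactimibe as the weaker drug, but the ester loss shows that it reached ACAT (SOAT). Avasimibe additionally suppresses glucosylceramide synthase (GCS) in these cells. Expect surface ceramide to rise and hexosylceramide to fall about as far as with the GCS inhibitor D-PDMP. Your whole shift could be off-target, although the supporting evidence is limited and does not extend to membrane order.

Remedy:

1. Titrate both SOAT inhibitors to non-toxic doses giving similar ester depletion.
2. Quantify cholesteryl esters, free cholesterol, and plasma membrane ceramide and hexosylceramide, including D-PDMP as a benchmark. Sphingomyelin and phosphatidylcholine are not substitutes.
3. For each donor, calculate (hexosylceramide/ceramide with drug) ÷ (hexosylceramide/ceramide with vehicle), which cancels membrane recovery. Results consistently below one suggest a GCS block. Ceramide does not have to rise.
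4. Most importantly, repeat the imaging with vehicle, avasimibe, pactimibe and the selective GCS inhibitor eliglustat in parallel. GCS knockout can replace eliglustat. D-PDMP cannot, because in some cell lines it also slows growth and traps cholesterol in lysosomes.
5. Favour GCS if eliglustat reproduces the shift and pactimibe still fails. Favour SOAT if retitrated pactimibe reproduces it without altering sphingolipids and eliglustat fails. If both work, both pathways may be involved.
6. Assay GCS by incubating 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C.
7. Extract the lipids, run thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide against vehicle and D-PDMP controls.
8. Confirm the responsible enzyme by knockout where feasible.

If sphingolipids and GCS activity are unchanged at your dose and duration, look for another cause. Until you know, report both drugs' results and give reduced GCS activity as a candidate explanation.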